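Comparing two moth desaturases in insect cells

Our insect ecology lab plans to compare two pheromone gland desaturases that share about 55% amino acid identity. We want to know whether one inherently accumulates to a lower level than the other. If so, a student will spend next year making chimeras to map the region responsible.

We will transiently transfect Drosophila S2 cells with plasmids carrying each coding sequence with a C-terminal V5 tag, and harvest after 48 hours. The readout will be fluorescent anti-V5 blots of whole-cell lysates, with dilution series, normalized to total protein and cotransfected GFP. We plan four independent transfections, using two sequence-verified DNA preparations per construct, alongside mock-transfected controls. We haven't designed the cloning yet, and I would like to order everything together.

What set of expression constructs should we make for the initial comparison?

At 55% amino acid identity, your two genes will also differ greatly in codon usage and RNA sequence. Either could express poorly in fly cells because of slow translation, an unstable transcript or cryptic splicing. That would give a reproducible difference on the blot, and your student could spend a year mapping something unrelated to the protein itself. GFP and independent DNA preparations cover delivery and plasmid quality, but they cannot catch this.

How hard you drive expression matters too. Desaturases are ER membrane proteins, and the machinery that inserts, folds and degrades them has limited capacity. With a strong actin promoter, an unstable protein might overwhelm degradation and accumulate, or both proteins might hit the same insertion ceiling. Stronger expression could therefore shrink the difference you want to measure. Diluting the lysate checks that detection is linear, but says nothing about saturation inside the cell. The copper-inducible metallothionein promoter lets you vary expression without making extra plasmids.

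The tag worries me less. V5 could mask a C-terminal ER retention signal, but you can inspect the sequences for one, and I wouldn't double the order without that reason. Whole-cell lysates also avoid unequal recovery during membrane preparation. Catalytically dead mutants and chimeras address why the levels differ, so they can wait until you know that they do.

But would a shared vector treat the two genes equally? It supplies the 5′ untranslated region, which becomes part of the same RNA as each coding sequence. That leader could fold against one sequence and hinder translation while leaving the other alone. Changing the copper dose leaves the leader in place, and recoding could create a new interaction as easily as remove one. With one vector, you risk calling a construct effect a property of the protein.

I would order both desaturases in each of two vectors, pMT and an actin 5C vector, confirming from their sequences that the leaders differ. Recode both genes for Drosophila by the same rules, and keep each insert, start context and V5 tag unchanged between vectors. Run all four constructs side by side, inducing pMT modestly to limit saturation.

Calculate the ratio of the two proteins within each vector. If a similar gap appears in both, an intrinsic cause is more plausible and worth pursuing. If it closes or reverses, expression depends on the construct, and I would not commit the student's year.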